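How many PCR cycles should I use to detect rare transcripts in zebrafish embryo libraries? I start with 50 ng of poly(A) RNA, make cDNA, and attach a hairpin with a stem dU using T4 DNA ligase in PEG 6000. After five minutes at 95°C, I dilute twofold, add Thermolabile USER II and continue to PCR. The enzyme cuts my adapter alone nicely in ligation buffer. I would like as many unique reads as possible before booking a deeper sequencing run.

Your USER II is going into a spent, heated ligation, where you should expect it to open only about a tenth of the ligated hairpins. Cutting adapter alone in buffer does not predict this. The closed molecules amplify poorly, so extra cycles and deeper sequencing will mostly give you duplicates.

Fix that before choosing a cycle number. Make the cooled 20 µL ligation up to 50 µL with water, run it through an RNA Clean & Concentrator column, and elute with 16 µL water. Digest for 15 minutes at 37°C with 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL). Use another column to remove the adapter fragments, which could form dimers with primers. Keep your stem dU, as loop positions cleave less well.

The first column costs around a tenth of the material, but most of the remainder gets opened, giving roughly eight times more template. Recovery may be poorer at trace inputs, which you can test with a product-sized oligonucleotide. Now run a cycle series on a small aliquot and pick the lowest number that gives enough library.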